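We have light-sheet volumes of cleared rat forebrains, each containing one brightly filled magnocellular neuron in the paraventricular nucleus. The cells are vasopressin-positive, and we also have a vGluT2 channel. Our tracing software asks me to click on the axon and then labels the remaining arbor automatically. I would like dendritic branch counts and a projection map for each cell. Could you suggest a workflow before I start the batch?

Turn off automatic labeling, and name each process only after tracing its entire course. These neurons can have several axon-like origins, and your software would count the extras as dendrites and omit their targets.

1. Mark every process leaving the soma or proximal dendrites. Confirm each junction at high resolution, since touching fibers can appear fused.
2. Label fibers curving past the fornix toward the median eminence as main axons, allowing for two. Their branches are collaterals.
3. Label other independent processes as axon-like if they contain vGluT2, run far without tapering, or ramify into many fine beaded strands. Beads alone are insufficient, so leave short beaded dendritic offshoots unclassified.
4. Inspect the preoptic area, amygdala, lateral habenula and ventricular border. Where signal stops at the fornix, stria medullaris or internal capsule, look farther along and record any reconnection as inferred.
5. Export minimum counts of origins and branch points by class, with and without the doubtful processes.

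Support for this anatomy is limited, and initial segments are unconfirmed. Keep the term "axon-like" and check each cell individually.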